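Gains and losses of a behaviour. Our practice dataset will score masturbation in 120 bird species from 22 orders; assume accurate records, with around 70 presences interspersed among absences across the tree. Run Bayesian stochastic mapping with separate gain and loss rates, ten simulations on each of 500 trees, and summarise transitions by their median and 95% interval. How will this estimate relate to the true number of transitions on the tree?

The split of roughly 70 presences to 50 absences is the first thing to notice, because separate gain and loss rates are hard to estimate when one state is rare or confined to a single clade. Neither applies here. Both states are common and recur across the tree, so many independent changes inform the model, and the records are accurate by assumption.

The 5,000 mapped histories should therefore give a reasonable estimate of the true total, probably several dozen transitions or more. Ten simulations per tree are enough because the results are pooled over 500 trees, carrying uncertainty in both phylogeny and character history into the summary. The median will normally exceed the parsimony minimum, appropriately, since mapping allows for changes that were later reversed along a branch.

Read the median as an approximate count and expect the 95% interval to contain the truth, provided the model and rate priors are reasonable. The interval will be fairly broad, especially at its upper end, because hidden reversals are inferred indirectly.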